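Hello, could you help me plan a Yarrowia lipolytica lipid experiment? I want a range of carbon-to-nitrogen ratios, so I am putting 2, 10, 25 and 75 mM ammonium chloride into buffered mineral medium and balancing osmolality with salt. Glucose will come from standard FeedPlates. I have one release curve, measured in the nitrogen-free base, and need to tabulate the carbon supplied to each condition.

Your nitrogen series also changes the carbon feed. Measurable release from standard silicone declines as ammonium approaches 20 mM, then holds at about half, perhaps because ammonia reacts with trapped glucose. Your curve would overstate the top two conditions roughly twofold.

1. Incubate all four media without yeast.
2. Assay three separate wells per sampling time, weighing to account for evaporation.
3. Fit glucose = slope × time + intercept for each, omitting saturated points.
4. Track ammonium in the cultures, since consumption could shift release.

For a more uniform feed, consider the high-release silicone that is nearly insensitive to ammonium, and calibrate it in these media too.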